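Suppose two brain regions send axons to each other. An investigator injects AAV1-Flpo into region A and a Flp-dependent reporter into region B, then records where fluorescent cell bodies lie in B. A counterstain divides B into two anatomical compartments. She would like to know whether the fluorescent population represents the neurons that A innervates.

A cell can acquire Flpo across a synapse from A, or retrogradely through its own axon. Each route's yield depends on transport efficiency as well as axon numbers, so the heavier projection need not dominate. Their spatial patterns can separate them.

1. Label A's terminals separately. Call the compartment they favor "rich" and the other "poor."

2. Count reporter cells in adjacent, equal areas of both, within the reporter's spread. For each animal, calculate v = rich/(rich + poor).

3. Inject FluoroGold into A in comparison animals and calculate the same fraction, t. If tracer and terminals are distributed alike, stop, because location cannot distinguish the routes.

4. Let r be the retrograde share of counted cells, and let a be the fraction of transsynaptic cells in the rich compartment. If retrograde AAV1 samples neurons as FluoroGold does, and the reporter works equally in both compartments, then v = rt + (1 − r)a.

5. Thus v near t suggests retrograde labeling, while a strong shift toward the terminal pattern supports transsynaptic labeling. This is the central comparison.

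6. Subtracting each side from one gives 1 − v = r(1 − t) + (1 − r)(1 − a).

7. The last term cannot be negative, so r ≤ (1 − v)/(1 − t). This rough ceiling treats every poor-compartment cell as retrograde. When t is one half, it equals twice the poor compartment's share.

8. Viral preference could mimic the shift, so verify that a constitutive reporter with the same capsid labels the poor compartment.

For rat external pallidum and striatum, matrix is rich and striosomes are poor. There, AAV1-Flpo at 7 × 10^12 vg/mL seems to label mostly recipients despite the massive reverse projection. Not all laboratories see such directionality, so repeat the comparison in your own pathway. Individual cells remain putative recipients until optogenetic recording demonstrates input.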